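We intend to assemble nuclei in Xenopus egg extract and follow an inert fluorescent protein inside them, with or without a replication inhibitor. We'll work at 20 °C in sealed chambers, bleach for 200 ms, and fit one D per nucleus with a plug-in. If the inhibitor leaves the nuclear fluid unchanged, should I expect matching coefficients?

Your prediction is safest when the tracer forms one homogeneous population. Where it doesn't, a lone fitted rate depends on how the material is divided between states, as well as on how quickly it travels.

Should stalled chromatin hold back a few percent of your protein, that portion would endure the whole bleach and drag out recovery. Treated nuclei could then look more viscous despite an identical fast D. Findings on slow pools in living nuclei are mixed, so in extract this is just a possibility to check.

Model the 200 ms exposure and the interval before imaging explicitly, within each nucleus's outline. Try one component first for treated and untreated samples, and study the earliest residuals, averaged across nuclei. Allow a slow pool, starting at 5%, only if it removes a misfit that repeats across extracts. Then compare slow fractions on their own, and look for your predicted match in the fast D.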